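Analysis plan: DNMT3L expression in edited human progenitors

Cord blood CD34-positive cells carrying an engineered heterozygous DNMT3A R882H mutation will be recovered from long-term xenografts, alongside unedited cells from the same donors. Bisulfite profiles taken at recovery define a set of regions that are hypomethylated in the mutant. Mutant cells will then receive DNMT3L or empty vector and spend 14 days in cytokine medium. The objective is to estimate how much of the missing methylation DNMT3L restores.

The comparator will be the donor-matched empty-vector culture on day 14. Mouse progenitors with the equivalent mutation retain some DNMT3A activity and partly remethylate in culture, probably because its expression stays high. A comparison with day 0 would credit any such gain to DNMT3L.

The mouse evidence is limited and may not transfer to human xenograft cells, so we will first run a 14-day pilot with vector alone. With M and W denoting mutant and unedited means at recovery, the culture fraction will be f = (pilot − M)/(W − M).

The projected control will be C = M + f(W − M), and W − C will be taken as the largest likely effect. Until the pilot is complete, we will budget on a guess of f = 0.5. At constant variance and a fixed endpoint, this requires about four times as many donors as a stationary control would.

The primary outcome will be (treated − C)/(W − C), calculated over the predefined regions with each donor's observed control.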